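Dear student,

Anyone studying the developing brain might assume that two sister astrocytes lying together have just divided. Yet such pairs remain plentiful in mouse cortex after division has almost ended. Separation slows with age, and some sisters probably stay put for good. Finding a lot of something may only mean that little is leaving.

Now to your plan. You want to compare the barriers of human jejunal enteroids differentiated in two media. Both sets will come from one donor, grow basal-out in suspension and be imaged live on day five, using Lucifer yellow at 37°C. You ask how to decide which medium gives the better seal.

Dye in a lumen, like those pairs, records persistence as well as arrival, and it persists best where junctions are tightest. Enteroids like yours can also carry it inward, probably by the apical pump BCRP. Choose the medium with darker lumens and you might choose the worse one.

Other groups have had mixed results, so check for accumulation in both media. If you find it, brightness does not signal a leak, and you should compare retention. Preload with 100 µM dye until the signal plateaus, trying 30 minutes first. Follow lumen-to-bath ratios in about 40 enteroids each for 90 minutes with calcium present. Favour the medium whose enteroids best keep their starting signal, provided that it falls after 30 minutes in EDTA exceeding the divalent cations.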